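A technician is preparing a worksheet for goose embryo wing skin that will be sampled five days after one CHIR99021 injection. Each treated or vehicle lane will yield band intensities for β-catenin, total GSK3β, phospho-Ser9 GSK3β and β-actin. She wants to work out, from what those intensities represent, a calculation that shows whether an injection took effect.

Most people would begin by requiring equal total GSK3β. But a band's intensity is roughly proportional to the protein loaded multiplied by the target's share of that protein. Equal loading gives equal bands only if the share is constant. In this tissue, GSK3β's signal drops for days, for unknown reasons, and then recovers or overshoots. Neither equality nor a drop can define success.

Dividing by an independent control cancels loading, so for each target she calculates:

Fold change = (target/actin in a treated lane) ÷ (mean target/actin in vehicle lanes).

Dividing by GSK3β instead introduces a second moving quantity. An unchanged phospho band over a halved total gives 1/0.5 = 2, so those bands need separate reporting.

Inhibiting GSK3 slows β-catenin's destruction, which predicts a β-catenin fold change above one.

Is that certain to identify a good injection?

No. It is the first criterion to try, and she must check that it separates treated samples from vehicle variation. If that is unclear, she should blot LEF1 and c-Myc. She should pass injections with a clear downstream rise, whatever GSK3β does.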